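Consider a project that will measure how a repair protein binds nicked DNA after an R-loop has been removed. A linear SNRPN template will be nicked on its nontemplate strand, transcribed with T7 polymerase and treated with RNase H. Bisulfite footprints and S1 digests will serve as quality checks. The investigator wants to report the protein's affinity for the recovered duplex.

A hasty measurement would report duplex affinity for a substrate that still carries forks and blobs. These survive RNase H even though bisulfite footprints almost disappear.

Compare nicked and unnicked templates, transcribed and untranscribed, with no nuclease, each separately and both together. On nicked, transcribed DNA, RNase H exposes the template to S1, yielding a fragment ending at the nick plus a smear. Confirm hybrid loss by S9.6 binding, and inspect shape by atomic force microscopy. Use never-transcribed nicked DNA as the duplex reference, and report the treated material as a distinct substrate.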